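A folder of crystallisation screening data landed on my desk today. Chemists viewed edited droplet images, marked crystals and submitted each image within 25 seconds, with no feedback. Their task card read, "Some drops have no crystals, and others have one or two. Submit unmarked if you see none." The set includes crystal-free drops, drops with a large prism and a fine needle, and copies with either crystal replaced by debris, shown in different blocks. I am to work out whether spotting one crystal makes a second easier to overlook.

My answer will lean on the one-crystal hit rates, so I should think briefly about how they arose. Those rates get inflated when people work without feedback and have been assured that something is always present. They refuse to give up before their first find, which helps on lone targets and leaves pairs about where they were.

Here the card told the chemists that some drops had no crystals, explained how to submit those, and was true to the image set. Nobody was given that assurance. The ordinary calculation is appropriate, and I have no reason to adjust or repeat the sessions.

First I will link each two-crystal image to its two edited copies. They already share a background and were separated across blocks, so the matching is done.

Next I need three proportions per chemist: prisms marked when alone, needles marked when alone, and two-crystal drops with both marked. The crystal-free drops enter none of these, although they will help me describe false marks.

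Then I will multiply the first two proportions to get the success rate expected from independent detection, and subtract the third. That difference is the subsequent search miss effect. I will average it over chemists and attach a confidence interval. A positive value means that pairs were completed less often than expected.

The routine timing summary will show total inspection time for one-crystal hits and misses, with timeouts counted as 25 seconds. This lets readers see how readily people submitted a drop unmarked.

Finally, I will reproduce the task card and tabulate the single and paired accuracies beside the estimate. Like any such figure, it describes searchers with these particular expectations. If the interval lies clearly above zero, I will report a two-crystal shortfall in this task. I can start on the scoring script now.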